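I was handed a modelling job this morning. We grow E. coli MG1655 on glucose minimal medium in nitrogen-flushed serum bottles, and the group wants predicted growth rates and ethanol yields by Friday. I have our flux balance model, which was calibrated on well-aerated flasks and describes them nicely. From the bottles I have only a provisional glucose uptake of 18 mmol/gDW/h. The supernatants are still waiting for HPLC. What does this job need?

My first thought is just to close oxygen uptake, but that carries over the aerobic ATP maintenance, J = NGAM + GAM × μ, with its constant and growth-associated terms. Fitted J absorbs any ATP that the model wrongly credits to respiration. It reaches about 70 mmol/gDW/h in fast aerobic growth, whereas anaerobically it stays near 20 almost regardless of growth rate. I could underpredict growth by a third to a half and exaggerate the products.

So I must replace both terms. With no anaerobic rate series to fit, I'll set the maintenance reaction's lower bound to 20 and GAM to zero. In the biomass reaction, I'll change ATP, water, ADP, phosphate and protons together, keeping the ATP used as a building block. The 20 already pays for protein polymerization.

Is our uptake high enough? At 2.5 ATP per glucose, maintenance takes 8 of our 18 mmol/gDW/h, which leaves room for growth.

Other labs' results are mixed, so I'll vary both parameters and check predicted acetate, ethanol and formate when the HPLC is done.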